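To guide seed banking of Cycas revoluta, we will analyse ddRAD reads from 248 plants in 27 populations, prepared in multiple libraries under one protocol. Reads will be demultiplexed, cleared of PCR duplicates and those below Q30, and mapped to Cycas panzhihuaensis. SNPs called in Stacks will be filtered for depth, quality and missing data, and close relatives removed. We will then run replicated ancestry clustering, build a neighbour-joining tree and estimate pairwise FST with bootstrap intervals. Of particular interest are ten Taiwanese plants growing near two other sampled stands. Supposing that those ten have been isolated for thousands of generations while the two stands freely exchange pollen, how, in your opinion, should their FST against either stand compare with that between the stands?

RAD genotyping works best in diploids with modest genomes and a close reference. Cycas revoluta is diploid and outcrossing, but its genome is huge and repetitive, and the reference is another species. Collapsed repeats could add false heterozygotes and lower FST. This would affect all the groups similarly, however, compressing the contrast without reversing it.

Library effects could instead inflate FST if the ten plants were processed together. To upset the ranking, they would have to shift allele frequencies about as much as prolonged drift does, which is unlikely with one protocol and filters for depth and missingness. Checking whether plants group by library would expose such an effect.

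Drift itself could be slow in a large population, but time is specified in generations, so cycad longevity does not weaken it. As a rough illustration, 2,000 generations at an effective size of 10,000 gives an FST near 0.1, and smaller populations give more. Ten plants typed at hundreds of loci can resolve that.

The ten plants should therefore show clearly higher FST against either stand than the stands show between themselves. Their two values should be similar, with bootstrap intervals above the between-stand estimate, which should lie near zero.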